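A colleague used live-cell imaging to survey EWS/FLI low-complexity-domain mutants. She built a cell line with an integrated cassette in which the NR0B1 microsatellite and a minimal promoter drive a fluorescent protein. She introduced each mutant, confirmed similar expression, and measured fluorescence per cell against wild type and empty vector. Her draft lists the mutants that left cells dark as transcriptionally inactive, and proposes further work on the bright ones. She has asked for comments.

The dark wells show only that this repeat cassette is insufficient for those mutants. An EWS-domain mutant with almost no isolated-repeat activity can rival wild type on the native promoter. Neither integration nor imaging supplies the missing flanking DNA, and following only bright wells would leave the error undiscovered.

She should build a matched line using about 1.6 kb of NR0B1 promoter, with the same repeat allele and the native start site, ideally at the same integration site. Repeat-deleted cassettes would test dependence on the microsatellite. The whole panel should then be imaged in both lines, adding an EWS-domain deletion whose replicate variation defines inactivity.

Within each line, she should divide background-corrected fluorescence by the empty-vector value to get F, then calculate (F_mutant − 1)/(F_wild-type − 1). Mutants working in only one line are context-dependent. Only those failing both are inactive in these assays.

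This concern rests on sparse evidence, and native reporters can also overstate function. Depletion and rescue in sarcoma cells, read by RNA sequencing against wild type, should check every class.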